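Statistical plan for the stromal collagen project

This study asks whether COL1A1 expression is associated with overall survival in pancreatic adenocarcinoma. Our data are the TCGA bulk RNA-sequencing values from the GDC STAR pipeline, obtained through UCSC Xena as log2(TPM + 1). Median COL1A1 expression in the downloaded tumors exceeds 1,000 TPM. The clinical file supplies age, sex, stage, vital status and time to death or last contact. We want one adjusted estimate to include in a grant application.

A quick comparison of survival curves split at the median would discard information and could credit COL1A1 with differences due to age or stage. We will therefore use an adjusted Cox model with continuous expression.

The choice of quantification becomes a serious concern for genes at around 1 TPM or less. Such genes have so few reads that annotation and read assignment can plausibly reorder patients, which justifies fitting the model to two separately processed sources. COL1A1 is about a thousand times above that level here, and reassigning a handful of reads would barely move a patient's value. We will proceed with the current release alone.

1. Retain primary tumors, with one sample per patient, and link them to the clinical records by patient identifier.
2. Define survival as time from diagnosis to death, censoring living patients at last contact. Record how many patients are excluded for missing follow-up or covariates.
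3. Use the expression values as supplied, because they are already logged.
4. Calculate z = (x − mean)/SD among the included patients, so that the hazard ratio describes an increase of one standard deviation.
5. Fit a Cox model containing z, age, sex and stage. Decide how to combine sparse stage categories before examining outcomes.
6. Check proportional hazards using Schoenfeld residuals. If a categorical covariate violates the assumption, stratify on it. Use a spline to check whether a linear term for expression is adequate.
7. Report the hazard ratio, its 95% confidence interval and the numbers of patients and deaths, naming the pipeline and data release.

The application will present this estimate as an adjusted association in one observational cohort. Replication would require an independent group of patients.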